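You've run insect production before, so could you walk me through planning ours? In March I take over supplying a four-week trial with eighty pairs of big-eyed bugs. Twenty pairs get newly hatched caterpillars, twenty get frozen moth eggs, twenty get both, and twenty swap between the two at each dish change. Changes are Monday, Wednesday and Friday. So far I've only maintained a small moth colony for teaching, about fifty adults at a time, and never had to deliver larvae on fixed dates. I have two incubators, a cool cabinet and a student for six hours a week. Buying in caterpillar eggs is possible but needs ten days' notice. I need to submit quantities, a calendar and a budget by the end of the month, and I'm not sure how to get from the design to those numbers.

I'd buy the caterpillar eggs, since six student hours won't cover rearing as well, and keep your colony as backup.

Start half the swapping pairs on each food, so every change needs fifty caterpillar dishes and fifty egg dishes. Provisionally allow thirty larvae per pair daily. That means 3,000 on Mondays and Wednesdays and 4,500 on Fridays, or 42,000 overall. Double that for failed or mistimed hatching, giving 21,000 eggs weekly, ideally in two deliveries. For frozen Ephestia eggs, 5 mg per pair daily totals 7 g, so buy 15 g.

Submit that as your ceiling. Egg-fed bugs can largely wait out two days of poorer prey, so swapping pairs may eat only a third as many larvae per caterpillar day as caterpillar-only pairs, and pairs given both fewer still. That's uncertain for big-eyed bugs, especially over weekends.

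Order a pilot batch six weeks ahead to time hatching and measure what five pairs per diet eat over two weeks, alongside predator-free dishes. Trim each allowance to a comfortable surplus. Confirm your standing order three weeks ahead, with deliveries starting the week before the trial.

Run both incubators near 25°C, one for bugs and one for hatching, which usually takes three to four days for noctuids. Stagger batches by holding eggs at 12 to 15°C for a few days, testing this in the pilot.

Budget for up to 100,000 live eggs including the pilot, about twelve shipments, frozen eggs, 200 dishes and 15% contingency. Allow twelve hours' labour weekly, half of it yours, and portion larvae against a counted reference dish to save time.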